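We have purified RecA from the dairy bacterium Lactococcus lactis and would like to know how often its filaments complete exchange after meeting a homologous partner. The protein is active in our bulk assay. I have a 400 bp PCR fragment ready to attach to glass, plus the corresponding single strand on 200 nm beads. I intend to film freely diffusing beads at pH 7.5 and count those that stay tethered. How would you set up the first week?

Spend the first days giving your target single-stranded ends. Even E. coli RecA hardly exchanges short, blunt, immobilized duplexes at pH 7.5 without force, so an empty chamber would say little about your protein.

Prepare a 5′-anchored 400-nucleotide strand fully complementary to the invader, and a 320-nucleotide partner covering its middle. That exposes 40 nucleotides on either side, where pairing can probably start more easily. Obtain each strand by PCR, phosphorylating the unwanted strand's primer and digesting with lambda exonuclease. Gel-purify before and after annealing.

Preform filaments with 2 µM RecA, 2 mM ATP and a regeneration system. Divide wash-resistant tethers by encounters exceeding 200 ms, and call them products only if they move like a full-duplex standard.

Run E. coli RecA alongside, expecting one or two stable tethers per ten encounters, and a protein-free control, expecting around one per hundred. The E. coli yield may not transfer to your enzyme, so pilot it before scaling up. Report the result as activity on tailed DNA, since initiation may involve RecA-assisted annealing.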